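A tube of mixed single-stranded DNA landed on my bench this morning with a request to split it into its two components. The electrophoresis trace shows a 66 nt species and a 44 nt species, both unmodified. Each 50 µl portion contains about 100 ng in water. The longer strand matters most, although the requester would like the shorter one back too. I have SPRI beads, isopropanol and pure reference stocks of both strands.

Most people would first add beads and a generous splash of isopropanol, expecting anything this size to bind tolerably. That leaves the outcome to chance. At 7.5% PEG, a 44-mer goes from barely binding at 35% isopropanol to mostly binding at 48%, and three points can more than double its recovery.

First I need a concentration that holds the long strand and leaves the short one dissolved. At 38%, I expect nearly nine-tenths of the 66-mer and a little over a tenth of the 44-mer. Dropping to 35% would improve purity but cost about a quarter of the long strand. I will start at 38%. The 22 nt gap should be workable, whereas one much below 20 nt would not separate cleanly.

Next come the volumes. With sample volume X and isopropanol percentage Q, the total is V = X/(0.625 − Q/100), or 204 µl here. Bead suspension (20% PEG, 2.5 M NaCl) makes up 0.375V, or 76.5 µl. Pure isopropanol makes up QV/100, or 77.6 µl. After binding, I will pull down the beads, move the liquid to a fresh tube, and wash and elute the long fraction.

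That saved liquid holds most of the 44-mer. Recalculating for 54.5% with the original 50 µl gives 625 µl in total, so I will add another 158 µl of beads and 263 µl of isopropanol, then bind, wash and elute. Any 66-mer missed earlier will come along, and I should tell the requester so.

To decide how many portions to process, I will divide each requested amount by that strand's fractional recovery.

My expectations come from a single bead formulation, so I will begin with each reference alone at 35%, 38% and 41%, measuring input and eluate on the fluorometer. Mixtures can bind differently, so one real portion goes through electrophoresis before I process the rest.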